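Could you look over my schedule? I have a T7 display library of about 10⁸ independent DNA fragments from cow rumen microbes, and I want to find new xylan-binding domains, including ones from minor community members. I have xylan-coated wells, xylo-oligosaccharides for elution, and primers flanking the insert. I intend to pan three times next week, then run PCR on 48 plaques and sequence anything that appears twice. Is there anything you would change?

Schedule eight rounds. Carbohydrate binders may gain only 10- to 15-fold per round, amplification included, even with multivalent display and sugar elution. After three rounds, a clone starting at 10⁻⁸ would be roughly one phage in 30,000 at the better rate. Your 48 plaques would almost certainly miss it.

The rounds required are n = log(target odds / starting odds) / log(E), where E is net enrichment and odds are f/(1−f) for clone fraction f. Reaching 10% takes you six or seven, so eight leaves a margin.

That range for E rests on little evidence. Check it by diluting a known binder into insertless phage at several ratios, down to 10⁻⁸, and following it by plaque PCR.

Start with about 3,000 copies per clone, switch between 3% BSA and 5% skim milk every two rounds, and archive every output. Look for recurring insert sizes, sequence them, and confirm binding with purified protein.

You may finish with only a few sequences, mostly from abundant organisms. Deep sequencing the earlier pools can reveal candidates that were later outcompeted.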